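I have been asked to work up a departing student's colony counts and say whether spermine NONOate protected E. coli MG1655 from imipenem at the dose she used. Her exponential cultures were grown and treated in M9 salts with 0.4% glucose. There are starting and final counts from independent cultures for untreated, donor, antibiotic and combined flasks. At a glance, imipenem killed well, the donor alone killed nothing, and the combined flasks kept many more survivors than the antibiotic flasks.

I should analyze these counts in the ordinary way and report the protection they show. For every flask, I will divide final CFU by initial CFU to get survival. Within each independent culture, I will then take log10(combined survival / imipenem-only survival), and give the mean and spread. A value of 1 means tenfold better survival.

I did stop to consider whether the assay could be understating the effect. That happens when enteric bacteria are tested in rich broth, where they seem to keep their membranes energized under nitric oxide and so continue to die. A negative result there needs repeating in minimal glucose. Her cells were in M9 glucose from growth through treatment, so no rich broth was present to mask anything. A second medium would answer a question nobody has asked me.

Her existing controls cover the usual requirements, since the drug worked and the donor was nonlethal. I will check the dilution arithmetic, plot the individual cultures, and state the result with its strain, doses, exposure time and medium, without claiming a mechanism.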